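Dear student,

When shuffling a simulated neural network's learned connections ruins its performance, a hasty reader decides that the exact wiring was essential. Yet a random network with the same balance of excitation and inhibition can do nearly as well. Shuffling probably destroys stability along with the wiring.

Likewise, replacing the leading segment of trypsin's precursor with a new activation site can make a good site look poor, since the discarded segment possibly assists folding too. Each intervention takes away more than was intended, which brings me to your plan.

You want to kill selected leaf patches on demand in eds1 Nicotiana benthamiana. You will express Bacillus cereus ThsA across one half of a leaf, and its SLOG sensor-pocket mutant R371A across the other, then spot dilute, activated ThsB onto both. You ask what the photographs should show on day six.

Your pocket substitution, like the shuffle and the replaced segment, alters something that may have another job. This time the result is extra activity, probably because the SLOG domain also acts as the NADase's brake. R371A kills these leaves unprompted in about five days. Expect death across that half, even between spots, and you might wrongly abandon your switch as uncontrollable.

Please count any sensor mutant as a possible gain of function until you have compared it with unstimulated wild type in your plants. Measure NAD+ at 40 hours, at similar protein levels. For the half that should stay green, use catalytically dead N112A, and test the trigger by spotting catalytically dead ThsB onto the wild-type half.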